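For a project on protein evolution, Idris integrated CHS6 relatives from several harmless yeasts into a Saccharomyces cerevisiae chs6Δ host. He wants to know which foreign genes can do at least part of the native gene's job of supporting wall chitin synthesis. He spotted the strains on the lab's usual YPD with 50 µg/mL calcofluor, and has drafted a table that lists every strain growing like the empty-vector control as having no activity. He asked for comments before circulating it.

The table could label a partly active gene as dead, because cells with modestly restored chitin can look fully resistant on these plates. Raising the dose to 100 µg/mL is a poor remedy, since strains with disturbed trafficking can then be inhibited without extra chitin. Idris should change to buffered synthetic complete medium, on which cells reportedly make more chitin.

1. For each liter, prepare 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. Sterilize and cool.
2. Add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, to prevent dye precipitation. Then add Fluorescent Brightener 28 to 50 µg/mL. Pour dye-free plates too.
3. Pilot wild type, chs6Δ, chs6Δ apl2Δ (strong positive), chs6Δ apl6Δ (weak positive) and chs6Δ apl1Δ (nonspecific control). Choose the lowest dose that distinguishes the weak positive from chs6Δ while sparing the nonspecific control. This matters because the evidence comes from a few trafficking mutants in one background and does not cover foreign genes.
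4. Spot tenfold dilutions beside these controls and the empty-vector strain. Grow at 30°C and score on days two and three.
5. Keep every strain with reproducible, dye-dependent inhibition relative to the empty-vector strain, even if it appears only on synthetic medium. His YPD plates can help identify the strongest.
6. Measure chitin in candidates and doubtful negatives. Extract 35–50 mg of cells in 6% KOH at 95°C for 90 minutes, wash the pellet, and digest with chitinase at pH 6.0 and 37°C for 18 hours. Read N-acetylglucosamine by the borate and dimethylaminobenzaldehyde reaction at 570 nm against 0–2 mM standards.
7. Calculate nmol/mg as concentration in mM times digest volume in µL, divided by cell mass in mg. Normalize to wild type and compare with the empty-vector strain across independent experiments.

He should credit a gene with restoration only when chitin rises.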